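Hydrochloric acid in a deprotection has one job, which is to remove a temporary masking group. On a very electron-rich brominated ring, however, it can also remove the bromine or substitute chlorine, probably because acid reverses the bromination. The chlorinated impurity can pass unnoticed in a proton NMR spectrum.

Likewise, triethylamine is added to peptides merely to adjust pH, but it can carry traces of aldehyde that attach to their amino ends and make them heavier. In both cases, a step trusted to make one change quietly makes another. Now consider a protein.

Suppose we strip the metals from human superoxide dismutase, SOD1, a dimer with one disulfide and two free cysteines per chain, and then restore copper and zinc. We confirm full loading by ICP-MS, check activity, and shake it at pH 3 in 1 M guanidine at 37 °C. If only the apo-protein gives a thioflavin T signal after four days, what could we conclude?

We would be trusting a reactive treatment to do just one thing, although reagents act on whatever susceptible groups they meet. Copper is our acid, cysteine is as vulnerable as the peptide's amino end, and our quality checks have a blind spot, as NMR did. The analogy can't give the direction of the error, but for SOD1 the known risk is exaggerated protection.

Reconstitution can irreversibly oxidize free cysteine while delivering full metal content and activity. Such protein can fail to aggregate even where cell-metalated protein does, probably because of that oxidation. So conclude only that this preparation gave no signal in four days. Before crediting the metals, count thiols with maleimide-PEG in apo, reconstituted and as-isolated protein, shake all three, and see whether stripping the metals again restores aggregation. Unless thiols survive and the inhibition reverses, compare as-isolated with apo-protein and report the actual metal occupancy.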